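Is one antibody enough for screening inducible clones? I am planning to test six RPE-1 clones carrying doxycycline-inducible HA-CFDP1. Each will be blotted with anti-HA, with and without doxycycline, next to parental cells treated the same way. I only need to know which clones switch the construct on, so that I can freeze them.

Yes, it is. Extra validation matters when you identify endogenous CFDP1, because two antibodies can share an off-target band near a tagged standard. That job calls for a confirmed knockdown and antibodies to unrelated regions.

You are detecting an introduced HA tag, and your parental lanes already reveal anything else that the antibody binds, including anything doxycycline induces. Load equal amounts, check the transfer, and compare lanes at one exposure. Freeze the clones with a clear band that appears on induction and is absent from the treated parental cells.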